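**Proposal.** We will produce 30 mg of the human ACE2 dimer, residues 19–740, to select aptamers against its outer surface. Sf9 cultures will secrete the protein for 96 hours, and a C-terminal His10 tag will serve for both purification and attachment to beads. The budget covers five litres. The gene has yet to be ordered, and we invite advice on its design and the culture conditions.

**Review.** The plan assumes that a reactive molecule will stay as it was made through days of incubation. Unless stabilised, such material steadily passes into later forms. The F protein of respiratory syncytial virus refolds within days even in a refrigerator, a change that measurements of total F miss.

Here the change is loss of the tag. ACE2 is a zinc carboxypeptidase, and its full ectodomain appears to trim its own C-terminus during culture. The applicants would have normal secretion but poor nickel binding, and might spend their budget trying to improve expression.

Since the selection requires no catalysis, I recommend ordering T371W. The tryptophan obstructs the substrate pocket, preserving the tag while sparing dimerisation and binding elsewhere. At about 10 mg/L, three to four litres should meet the target. EDTA should be omitted, because although it protects the tag, five litres would then supply 5 mg at most. Before scaling up, blot pilot medium with anti-ACE2 and anti-His, both of which should give strong signals.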